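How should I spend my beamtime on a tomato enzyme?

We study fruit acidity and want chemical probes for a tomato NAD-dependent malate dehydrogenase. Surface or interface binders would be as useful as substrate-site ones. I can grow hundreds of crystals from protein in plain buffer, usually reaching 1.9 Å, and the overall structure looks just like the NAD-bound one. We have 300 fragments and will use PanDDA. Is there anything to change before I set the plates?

Put NAD in the protein before you set them. With that site vacant, nearby loops may settle differently in each crystal. PanDDA compares every map with an average, so it can flag all that motion and leave you hunting for ligands among mostly spurious peaks. Your resolution and overall fold say little about whether those few residues are reproducible.

Try 5 mM NAD, and check that the free concentration after mixing the drop is at least twenty times Kd. Leaving it for 15–30 minutes on ice is an optional precaution. Keep malate and inhibitors out. You can still sample the substrate site, interfaces and surface, and a probe for the NAD pocket would probably hit other dehydrogenases anyway.

Next, do a mock soak and inspect the NAD and loop density. If it fades, include NAD in the soaking solution. Spend your first beamtime on roughly 40 solvent-only crystals and a few fragments. Repeated events on the same loops mean the ground state still needs work. That pilot matters because there is little evidence on how well this carries across enzymes.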